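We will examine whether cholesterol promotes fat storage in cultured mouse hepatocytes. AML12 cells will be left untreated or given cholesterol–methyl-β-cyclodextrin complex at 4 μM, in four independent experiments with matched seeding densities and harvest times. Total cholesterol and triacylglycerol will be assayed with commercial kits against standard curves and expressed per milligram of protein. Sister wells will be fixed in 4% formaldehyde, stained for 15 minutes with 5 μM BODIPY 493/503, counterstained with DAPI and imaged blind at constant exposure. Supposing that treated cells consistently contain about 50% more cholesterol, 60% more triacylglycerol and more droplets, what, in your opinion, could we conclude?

Let's start with what went into the wells. We added both cholesterol and methyl-β-cyclodextrin, and untreated cells received neither, so could the carrier be responsible? Empty cyclodextrin does pull cholesterol out of membranes, and that can disturb lipid synthesis. But substantial extraction generally takes millimolar concentrations. If our 4 μM refers to cholesterol, a typical complex brings along roughly 40 μM cyclodextrin, and if it refers to the whole complex, we have less still. We are therefore some 25-fold or more below the usual stripping range, with a carrier that arrives already loaded. Cellular cholesterol also went up, which tells us that the net movement was inward. For the carrier to explain our result, this small amount would have to raise triacylglycerol by 60% on its own, which is unlikely. A matched carrier-only well would be a tidy addition, but our reading doesn't hinge on it.

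Next, let's ask whether we are just seeing the added cholesterol being packed away. Cells esterify surplus cholesterol and store it in droplets, and BODIPY 493/503 stains neutral lipid without distinguishing cholesteryl esters from triacylglycerol. If we had only the images, that would be a real ambiguity. However, the usual triacylglycerol kits measure glycerol released by lipase, and cholesteryl esters contain none. Some of the droplet signal may well be ester, but that cannot account for the biochemical rise. The images, in turn, show more droplets without relying on our protein normalisation.

So we can conclude that cholesterol delivered this way loads AML12 cells and promotes fat storage, with about 60% more triacylglycerol per milligram of protein and more lipid droplets under these culture conditions. We can't yet say whether that comes from greater synthesis or uptake, or from reduced breakdown or secretion, nor whether an intact liver would respond similarly.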